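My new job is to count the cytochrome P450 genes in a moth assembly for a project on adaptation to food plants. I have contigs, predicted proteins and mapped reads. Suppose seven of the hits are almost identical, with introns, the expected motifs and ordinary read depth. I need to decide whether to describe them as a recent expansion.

What would those features tell me? They would make the gene models plausible, but would not say whose DNA surrounds them. In whiteleg shrimp, a large integrated virus present in many copies carries host-like genes, predicted introns included, and appears to pad the hyperglycemic hormone and innexin families. How often that happens in other animals isn't established, so I'll hold my seven as provisional without presuming them viral.

Depth won't decide it for me, since separately assembled insertions can each have normal coverage.

I need to see the whole piece that was repeated. I'll align the seven contigs to one another, trace the shared sequence for hundreds of kilobases if necessary, and examine it with protein and profile searches. A glance at the flanks could miss a virus, because neighbours may look like moth genes and core viral proteins can be hard to recognise.

Copies amid several viral genes, such as DNA polymerase, capsid and envelope genes, will get their own table. Those on contigs too short to judge will stay unassigned. I'll build the expansion analysis from copies in distinct, ordinary moth sequence.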